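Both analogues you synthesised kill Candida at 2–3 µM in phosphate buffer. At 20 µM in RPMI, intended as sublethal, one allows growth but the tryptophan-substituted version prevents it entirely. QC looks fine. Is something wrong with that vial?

Probably not. With good QC and the expected killing in buffer, the likeliest explanation is that the tryptophan analogue really does keep more activity in RPMI. Dilute phosphate buffer can make cationic peptides look equally potent, whereas the salt and divalent cations in RPMI weaken their electrostatic binding. Tryptophan helps a peptide insert into membranes and often improves salt tolerance. Growth assays also tend to use fewer cells and longer exposure, which can cancel a modest salt penalty. So this analogue may stop growth at just 2 to 3 µM, while the other needs over ten times that.

Here is what I'd do next:

1. Run both side by side in MOPS-buffered RPMI at pH 7.0, in twofold steps from 128 to 0.25 µM. Use about 1,000 to 2,500 CFU/ml and read at 24 and 48 h at 35 °C. If their MICs sit just either side of 20 µM, the real difference could be quite small.
2. Check the stock concentrations, because purity and mass don't tell you how much peptide is in solution. Salt and water content vary between powders, and a modest error matters near the MIC. A280 works for the tryptophan version, while amino acid analysis works for both.
3. Include a solvent control at the highest volume used, especially if only the tryptophan analogue needed DMSO. Keep that at or below 1%.
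4. Plate samples from the clear wells, diluted to limit carryover. No growth could mean either inhibition or killing, and only the latter compares directly with your buffer result.

To test the salt explanation, repeat the buffer kill with and without 150 mM NaCl. If the other analogue loses much more activity, you have your answer. If both hold up, try adding calcium and magnesium at about 0.5 mM each. I'd only go back to the vial if a freshly prepared, measured stock behaved differently.

For your sublethal experiment, start at a quarter to a half of each peptide's own RPMI MIC, even if that falls below its buffer killing concentration. If you can't titrate first, try about 1 µM of the tryptophan analogue for a dilute culture, but that's a guess, so run a dilution plate alongside. Confirm survival at the cell density you'll actually use, since peptide MICs often rise with inoculum.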